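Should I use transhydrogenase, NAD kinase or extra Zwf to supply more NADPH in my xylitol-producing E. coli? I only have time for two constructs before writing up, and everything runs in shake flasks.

I'd build the membrane transhydrogenase PntAB as one construct and Zwf as the other, assuming you're reducing xylose with glucose as the co-substrate. They draw on different sources, giving you two independent chances.

- PntAB is my first choice because it converts NADH to NADPH without losing carbon, and shake flasks often become oxygen-limited and rich in NADH. Keep expression modest, since excess membrane protein slows growth. Avoid SthA (UdhA), which mainly runs the other way.
- Zwf is easy to express and pulls glucose into the pentose phosphate pathway, at the cost of some carbon as CO2.
- NAD kinase enlarges the NADP pool but doesn't itself reduce it. I'd only choose it over Zwf if you grow on glycerol, where glucose 6-phosphate supply is weaker.

Put both in the same low or medium copy backbone, compatible with your reductase plasmid, and compare three colonies each against the empty vector at 30 °C. For a lac-type promoter, try 0.05 and 0.2 mM IPTG. Measure xylitol, sugars, acetate and OD at 0, 24 and 48 hours, and report xylitol per glucose consumed alongside titre.

While cloning, check whether xylose is consumed while glucose remains. If it isn't, catabolite repression could hide any benefit, and feeding glucose in small doses costs you no extra construct.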